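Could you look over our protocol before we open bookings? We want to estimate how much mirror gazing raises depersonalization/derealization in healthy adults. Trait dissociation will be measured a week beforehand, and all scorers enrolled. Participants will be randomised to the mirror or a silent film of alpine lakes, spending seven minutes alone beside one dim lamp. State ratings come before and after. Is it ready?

The usual worry would be that the induction colours the trait scores, but collecting them a week earlier disposes of that. What catches my eye is that everyone you count as untreated will have been through a procedure. Where that procedure has the same sort of effect as the treatment, you measure only the treatment's excess over it. Mouse geneticists know a line in which the DNA added to permit deletion of a gene has already knocked it out, so the controls are deficient and deletion looks harmless.

Your lakes are the equivalent of that added DNA. The estimate will come out too low, and you could decide that mirrors scarcely affect the very people who respond to both conditions.

So I would revise it first. Sitting alone in dim light, passively watching a nature film, raises depersonalization/derealization in average and high dissociators. Display a neutral factual article instead, with the same lamp and the same seven minutes, and say, "Please read this article until I ask you to stop." Keep the film only if you can afford a third group. Reading hasn't been tested much, so examine your controls' own change at low, average and high trait levels. Expect it to raise absorption, and analyse that as a separate score.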